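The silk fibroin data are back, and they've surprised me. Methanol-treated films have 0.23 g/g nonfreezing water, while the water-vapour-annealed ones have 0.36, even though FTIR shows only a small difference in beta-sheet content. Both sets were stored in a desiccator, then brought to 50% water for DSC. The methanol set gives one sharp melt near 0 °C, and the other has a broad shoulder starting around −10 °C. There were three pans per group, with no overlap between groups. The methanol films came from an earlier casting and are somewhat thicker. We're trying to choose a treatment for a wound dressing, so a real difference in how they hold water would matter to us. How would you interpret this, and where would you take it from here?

My best bet is that the difference is real. Water annealing generally leaves a more swellable network than methanol does, and similar beta-sheet contents can hide differences in crystal size and distribution. The shoulder fits water confined in, or mixed with, swollen amorphous silk. However, treatment is confounded with casting and thickness, and three pans only establish repeatability within each batch.

The main alternative is that the thicker methanol films had not fully hydrated. Water left on the surface would give both a sharp melt near 0 °C and a low nonfreezing value. Less likely is an error in dry mass, since desiccated silk retains several percent water, though probably too little to explain 0.13 g/g.

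I would proceed in this order:

1. Check hydration with the existing films. Soak pieces for 24 and 72 hours, blot, seal and rerun them. If the methanol value climbs towards the annealed one, slow uptake was responsible. Afterwards, pierce the pans and dry them to constant mass at 105 °C to get the true water content.
2. Split one casting between both treatments at matched thickness, ideally repeating with three castings. Rest the sealed pans overnight, cool to −50 °C and heat at 2 to 5 °C/min, including the shoulder in the integration. If the gap vanishes, it came from batch, age or thickness.
3. Measure what the dressing needs on those films: uptake in PBS at 37 °C over 24 hours, water vapour transmission, wet strength and dry mass loss. Mass loss also reveals soluble silk, which could contribute to the shoulder.

I would choose on those last tests, because an extra 0.13 g/g of nonfreezing water is tiny beside the fluid from an exuding wound. Water annealing is my provisional pick for a flexible, conforming contact layer, while methanol is better if you need slower degradation. Either will probably need an absorbent backing for heavy exudate.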